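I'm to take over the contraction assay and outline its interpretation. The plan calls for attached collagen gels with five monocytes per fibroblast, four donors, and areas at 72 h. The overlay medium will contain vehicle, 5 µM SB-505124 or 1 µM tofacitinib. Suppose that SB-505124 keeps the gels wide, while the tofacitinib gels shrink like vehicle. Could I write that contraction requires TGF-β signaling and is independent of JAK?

The second half of that sentence would be a claim about three whole days, drawn from one intervention at their very beginning. If a process passes through several phases, an inhibitor can be ineffective when introduced in one and effective in another. Having another drug work shows that the assay can be inhibited, but doesn't validate the schedule for both.

In fact, my imagined result is just what these gels give with dosing at 0 h. Move the additions to 24 h and the outcomes swap: tofacitinib largely blocks contraction and SB-505124 doesn't. I could support a role for TGF-β, but I'd be discarding JAK by mistake.

Could I just replenish the drug daily? That assumes it fades. The cells might instead adapt, or early exposure might have an opposing effect on monocytes. None of these has been tested, so I need gels that see no drug on the first day.

I'll add triplicates per donor that get 1 µM tofacitinib at 24 h, straight into their medium, and match vehicle at both times. That hour is only a starting point, so I'll scan first to verify that contraction hasn't begun. This arm will carry the JAK conclusion. If it too is negative, I'll check phospho-STAT3 suppression in parallel gels before writing anything.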